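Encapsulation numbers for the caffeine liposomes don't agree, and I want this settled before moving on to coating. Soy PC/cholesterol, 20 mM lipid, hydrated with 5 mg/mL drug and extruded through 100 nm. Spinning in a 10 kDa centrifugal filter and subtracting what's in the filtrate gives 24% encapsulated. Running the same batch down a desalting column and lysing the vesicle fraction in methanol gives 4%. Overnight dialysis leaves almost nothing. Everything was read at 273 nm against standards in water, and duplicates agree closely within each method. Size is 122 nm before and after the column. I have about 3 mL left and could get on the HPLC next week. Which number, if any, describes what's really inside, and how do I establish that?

The 4% is closest, but it may understate what was inside before separation. At 20 mM lipid, vesicles this size enclose roughly 2 to 3 µL per µmol, or 4 to 6% of the sample volume. Caffeine binds membranes only weakly, so that is about what passive loading should give. It also crosses bilayers readily, so it leaks on the column and empties during dialysis.

The 24% is probably inflated, because anything missing from the filtrate counts as encapsulated. The likely causes are filter adsorption or dilution by residual rinse water, followed by using the nominal 5 mg/mL as your total. The column figure has its own possible upward bias, since soy lipid can absorb at 273 nm and your standards don't match the solvent.

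You can settle this with about 1 mL:

- Filter plain caffeine solution at the same concentration, and assay successive filtrate portions. Low recovery exposes the artefact, which you fix by presaturating the filter and discarding the first portion.
- Dissolve unseparated liposomes in methanol to measure the true total, using standards in the same solvent and an empty liposome blank.
- Run a fast, cold spin column, account for caffeine in all fractions, and correct for lipid recovery. Rerun portions of the vesicle fraction immediately and after an hour. Further loss confirms leakage.
- Add caffeine to empty liposomes, wait an hour, and run both methods. If they match your loaded batch after blank correction, the drug is simply equilibrating across or onto the membrane.

Save the extracts for HPLC, which removes lipid interference but cannot correct separation losses. Until then, report about 4% retained after gel filtration, along with the drug to lipid ratio.

For coating, keep caffeine at the same concentration in the polymer and wash solutions, or you will lose the load. Hydrogenated PC with cholesterol should slow leakage, and more lipid will trap more, but a polymer coat is unlikely to seal caffeine in. If you need lasting retention, consider a less permeable payload.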